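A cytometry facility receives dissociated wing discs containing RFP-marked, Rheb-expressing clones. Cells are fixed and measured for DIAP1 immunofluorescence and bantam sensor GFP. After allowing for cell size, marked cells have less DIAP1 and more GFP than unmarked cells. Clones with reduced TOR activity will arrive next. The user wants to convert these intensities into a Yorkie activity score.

Base the score on transcriptional reporters, measured in additional samples. The reason follows from how each signal arises.

Let Y be productive Yorkie activity. In a simplified steady state, with controls set to one:

DIAP1 = aY

bantam activity = bY

reporter = Y

Here a and b collect all regulation outside Yorkie, and sensor GFP rises as bY falls. Halving Y gives the same first two signals as halving both a and b. High TOR appears to lower both factors, so counting more cells cannot separate the explanations. The third equation can.

Therefore measure size-corrected, marked-to-unmarked ratios for fj-lacZ, ex-lacZ and a minimal diap1 enhancer. Verify that Yorkie knockdown lowers them, and use an unrelated reporter to catch general expression changes.

Nor can nuclear abundance, N, replace Y. Write Y = qN, where q represents productive binding. TOR inhibition raises N and reduces phosphorylation in pouch cells, yet occupancy and Y fall, so q is not constant.

These patterns have limited support. Check conflicts by Yorkie ChIP with IgG, unrelated-locus and knockdown controls.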